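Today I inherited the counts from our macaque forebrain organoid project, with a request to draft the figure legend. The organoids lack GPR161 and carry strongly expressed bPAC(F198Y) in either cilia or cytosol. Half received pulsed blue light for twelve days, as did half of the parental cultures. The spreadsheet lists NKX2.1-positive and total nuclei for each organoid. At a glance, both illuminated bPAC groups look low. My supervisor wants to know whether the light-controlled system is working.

A quick legend would say that the negative control failed, so the cytosolic protein must be mistargeted or the light toxic. That assumes cytosolic cAMP is inert here. In human GPR161-null organoids, sustained cAMP dorsalises the tissue whether it comes from the cilium, the cytosol or forskolin. After twelve days with a strongly expressed cyclase, two low groups are what I should expect from working constructs.

The evidence behind that is slim and comes from another species, so I'll check. Lit and dark parents will tell me whether light alone matters, and dark bPAC lines against the parent will reveal leak. I'll also request continuous 500 nM forskolin on fresh parental cultures, since rescue would support a general cAMP effect.

Then I'll take the dark minus lit ventral fraction for each construct and put a confidence interval on the difference between those drops, which is the construct-by-light interaction. I won't call a nonsignificant difference equal potency. Any claim about ciliary specificity must wait for lower doses and cAMP measurements in both compartments.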